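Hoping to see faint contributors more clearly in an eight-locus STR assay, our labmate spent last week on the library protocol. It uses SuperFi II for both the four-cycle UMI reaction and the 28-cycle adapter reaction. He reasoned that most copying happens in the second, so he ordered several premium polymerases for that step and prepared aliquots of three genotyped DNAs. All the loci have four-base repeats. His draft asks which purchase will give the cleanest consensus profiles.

Compare enzymes in the four barcoding cycles first, leaving SuperFi II in the adapter reaction. Counting cycles points to the wrong step. Moving barcoding to Phusion Hot Start II may roughly halve stutter, even in raw reads, whereas changing the adapter enzyme is likely to gain less. Consensus also outvotes many late slips, while an early one can become the sequence of a whole family. His design keeps that early source identical in every tube.

He should split each genotyped DNA between Phusion and SuperFi II barcoding, using the matching buffers and working primer concentrations. He should first confirm that a useful fraction of reads belongs to STRs. For every locus, he should then express n−1, n+1 and remaining errors as separate fractions of assigned reads, both raw and after collapsing families of at least three.

A premium rating cannot replace this measurement, since both enzymes already proofread and have DNA-binding domains. Their gap is unexplained and has not been established across panels. With the barcoding enzyme settled, he can try his purchases in the adapter step and recalibrate the stutter filters.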